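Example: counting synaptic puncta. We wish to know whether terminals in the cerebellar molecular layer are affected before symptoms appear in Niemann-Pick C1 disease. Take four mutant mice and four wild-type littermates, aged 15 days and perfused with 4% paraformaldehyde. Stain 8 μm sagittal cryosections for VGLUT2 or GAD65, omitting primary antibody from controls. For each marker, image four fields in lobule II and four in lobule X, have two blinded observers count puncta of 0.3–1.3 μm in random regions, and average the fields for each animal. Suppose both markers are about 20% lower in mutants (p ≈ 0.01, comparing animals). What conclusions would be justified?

A counted punctum is a spot containing enough accessible antigen to stand out from background and fall within the size window. If every terminal were still present, but some held less VGLUT2 or GAD65 or had shrunk, counts could fall by 20%. That is a realistic alternative to terminal loss, as is altered maturation, since climbing fibres are still being refined and parallel fibres are switching from VGLUT2 to VGLUT1 at this age. Each alternative is nevertheless a change in the terminals, which is what the study asks about.

If terminals were entirely normal, a difference would have to come from the surrounding tissue. Autofluorescent storage material could supply false puncta, but that would tend to raise mutant counts and would appear in sections without primary antibody. Diffuse background could hide faint puncta, but enough to conceal one in five should also be evident in those controls, and heavy accumulation is unlikely at 15 days.

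Density could also fall if the same terminals were spread through more tissue. A 20% fall would require about 25% expansion of the molecular layer, which is implausible in these young mutants with matched lobules and processing. Normal terminals should therefore give similar counts in both genotypes.

The justified conclusion is that mutants have about 20% lower densities of detectable VGLUT2 and GAD65 puncta in the sampled molecular layer, indicating that both excitatory and inhibitory terminals are affected before overt symptoms. Whether terminals are physically missing, or transmission is impaired, would require ultrastructural or physiological measurements.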